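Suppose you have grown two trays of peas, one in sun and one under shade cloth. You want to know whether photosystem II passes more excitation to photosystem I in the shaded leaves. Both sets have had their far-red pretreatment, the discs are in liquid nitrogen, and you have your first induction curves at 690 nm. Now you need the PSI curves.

Where will you detect? Going ever redder won't escape PSII, because its long tail outlasts the PSI band and masquerades as spillover. So first measure R, meaning Fv/Fm, from 730 to 780 nm for each tray. Detect where it bottoms out, around 750 nm.

Even there, PSII contributes a share, γ. Estimate it using your Fm spectrum: set γ = (a + bλ)/Fm(λ), and fit R = γ·R690 + (1 − γ)·RI for a, b and RI, pure PSI's ratio. Spillover is then (R/R690 − γ)/(1 − γ). Skip that correction and you could overshoot by roughly a third.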